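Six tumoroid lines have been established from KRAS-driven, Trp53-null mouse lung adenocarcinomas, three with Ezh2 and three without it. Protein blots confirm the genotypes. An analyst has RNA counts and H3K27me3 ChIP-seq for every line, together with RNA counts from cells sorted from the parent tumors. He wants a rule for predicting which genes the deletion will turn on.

Predict activation from the H3K27me3 that each gene loses in tumoroids, and expect Hox genes to remain off. The rule follows from how the counts arise.

Let W be a promoter's normalized wild-type signal and N its signal after deletion. Choosing classic Polycomb targets amounts to ranking by W, which assumes that N approaches zero everywhere. However, EZH1 can still supply PRC2 activity, and the loss is uneven. In tumoroids, N stays substantial at Hox and other master-regulator promoters, although EZH1's role there is unproven.

Continued repression gives almost no reads in either genotype, so the expression ratio is meaningless. Check raw counts and report those genes as unexpressed. At lineage genes such as Foxp2, N falls and transcription can rise. Since monolayers do activate Hox genes, their response cannot stand in for this one.

Therefore, select genes whose peaks disappear or satisfy N/W ≤ 0.5. Require log fold change above 0.5 and FDR below 0.05 in tumoroids and tumors, tested separately. Support comes from one model, so remeasure N in any other tissue.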